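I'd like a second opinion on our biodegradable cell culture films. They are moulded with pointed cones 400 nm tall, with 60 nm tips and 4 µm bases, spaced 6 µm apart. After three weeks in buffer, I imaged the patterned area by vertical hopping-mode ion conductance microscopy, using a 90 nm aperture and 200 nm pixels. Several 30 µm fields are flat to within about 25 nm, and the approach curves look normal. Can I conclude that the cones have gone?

Yes, the cones have flattened in the areas you scanned.

A flat image is misleading when a fine point sits on walls within a few degrees of the pipette's axis. Those walls hardly reduce the current, allowing the probe to reach the floor. Your cones, though, started with 4 µm bases. Their wall angle from vertical, arctan[(base width − tip width)/(2 × height)], was about 79°. Such gentle slopes face the pipette, and each cone would span 20 pixels. Even if you missed its exact apex, you would record nearly its full height. There is no reason to tilt the approach.

Proceed with the ordinary analysis. Subtract a plane from each field, look for residual relief at the 6 µm spacing, and compare it with your noise level. Scan an unsoaked film with the same settings to establish the starting height. Then report that any remaining relief is about 25 nm or less. Topography alone will not tell you whether the polymer dissolved or relaxed, so describe the result as loss of the pattern.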